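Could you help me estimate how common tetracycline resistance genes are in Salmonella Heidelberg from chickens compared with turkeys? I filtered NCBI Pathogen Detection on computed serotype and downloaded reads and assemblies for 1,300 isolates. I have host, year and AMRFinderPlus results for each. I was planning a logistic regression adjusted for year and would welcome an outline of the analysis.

Establish which genomes are Heidelberg before fitting anything. NCBI's calls can differ from your own run of the same software, often toward one relative. If that relative is concentrated in turkeys and carries different resistance genes, it could create a host effect. Allow for a few percent changing, although the evidence is narrow and your rerun must supply the figure.

1. Type everything locally with SeqSero2 and SISTR, and run bettercallsal on the reads. Tabulate disagreements with NCBI by serovar, antigen and host.
2. Hold back likely mixtures, which show multiple bettercallsal serovars and SISTR warnings.
3. Build fliC, fljB or rfb trees, according to the antigen in question, including undisputed Heidelberg and confirmed alternatives.
4. Cluster core genome MLST profiles and, separately, gene content.
5. Drop groups that local typing, antigen trees and clustering all place elsewhere. Do so even if SISTR's cgMLST field says Heidelberg, as it merely identifies the closest reference.
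6. Fit your regression, both including and omitting groups questioned on genome similarity alone.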